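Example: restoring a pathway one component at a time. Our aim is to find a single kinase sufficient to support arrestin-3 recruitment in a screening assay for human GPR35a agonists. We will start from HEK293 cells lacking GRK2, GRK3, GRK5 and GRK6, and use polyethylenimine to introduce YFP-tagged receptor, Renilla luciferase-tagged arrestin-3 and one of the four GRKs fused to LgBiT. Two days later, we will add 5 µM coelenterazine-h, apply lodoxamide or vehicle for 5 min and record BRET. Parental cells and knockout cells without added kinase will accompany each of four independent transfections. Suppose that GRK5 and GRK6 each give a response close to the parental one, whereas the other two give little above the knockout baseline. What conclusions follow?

The obvious reading is that either GRK5 or GRK6 is sufficient to support lodoxamide-induced arrestin-3 recruitment to GPR35a without the other three kinases. The knockout cells establish the baseline, the parental cells show the normal response, and adding back one kinase closes nearly all of the gap.

Could unequal expression undo this? The four plasmids may well yield different amounts of protein, and GRK2 and GRK3 might have performed poorly because little was made. That would matter for ranking intrinsic activities or claiming that those two cannot act on the receptor. The aim, however, is to find one kinase that works. Low GRK2 or GRK3 expression cannot create a response in wells given GRK5 or GRK6. Likewise, even if GRK5 and GRK6 are expressed well above their native levels, the screen will use the same transfection conditions, so the rescue is exactly the performance that it needs. Four independent transfections also test whether that performance survives ordinary variation in DNA delivery.

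The result for GRK2 and GRK3 is simply that these constructs gave little rescue under these conditions, and explaining why would not alter the choice. Either GRK5 or GRK6 can be taken into the agonist screen, preferably whichever separates lodoxamide from vehicle more consistently, with lodoxamide as the positive control and cells without added kinase as the baseline. The obvious reading holds: each of these two kinases is sufficient in this assay.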